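Tying off a sea slug's nerve is meant to reveal which side holds the cell bodies. Transport speeds suggest that peptide staining should change within a day, but it can take three, when the disconnected side fades, probably through degeneration. More generally, a deadline calculated from a fast process can expire before a slower one shows anything.

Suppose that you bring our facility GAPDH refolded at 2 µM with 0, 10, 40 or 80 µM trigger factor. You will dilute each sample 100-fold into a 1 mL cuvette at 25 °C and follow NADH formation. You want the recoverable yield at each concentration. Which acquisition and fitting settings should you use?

Your signal depends on an intervening step, since subunits must join before they work. Until such a step finishes, capable material is indistinguishable from failed material.

A brief read based on the speed of catalysis is like inspecting the nerve on day one. GAPDH subunits can be nearly native while bound, but enough trigger factor remains after dilution to recapture them and delay assembly. The more you add, the more an initial rate undercounts, and the more the chaperone seems to prevent folding.

We recommend recording well beyond this lag, which can last ten minutes or more. Unlike the nerve, your sample needs continuous observation, because the answer is a slope. Begin with the 80 µM sample, reading immediately and every 10–15 seconds for a provisional 30–60 minutes. Supply enough substrate, and extend any run that is still accelerating. Fit the steepest sustained straight portion of each trace separately. Percentage yield is 100 × (sample slope − blank)/(native slope − blank), at equal enzyme concentrations.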